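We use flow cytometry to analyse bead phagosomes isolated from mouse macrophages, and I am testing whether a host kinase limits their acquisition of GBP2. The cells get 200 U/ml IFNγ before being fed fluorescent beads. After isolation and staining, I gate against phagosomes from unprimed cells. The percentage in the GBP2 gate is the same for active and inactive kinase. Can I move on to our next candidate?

Run one more experiment first. Such strong priming may flood the kinase with GBP2, and phagosomes can dim severalfold without leaving your gate. Dilute IFNγ stepwise down to 0.1 U/ml, and find where control phagosomes first stain reliably. Compare the constructs there, at intermediate doses and at 200 U/ml. Gate single phagosomes using only scatter and bead fluorescence, keeping detector settings fixed and signals on scale. Subtract background from their GBP2 intensities and calculate 1 − (active mean / inactive mean). Move on if this stays near zero wherever loading responds to dose.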